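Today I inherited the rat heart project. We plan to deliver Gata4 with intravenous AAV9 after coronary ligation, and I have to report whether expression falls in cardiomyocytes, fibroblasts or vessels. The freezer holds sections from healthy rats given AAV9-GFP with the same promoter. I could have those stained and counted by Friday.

Those slides lack two things that could change the answer: the infarct and Gata4. Injury can alter vector entry, and a transcription factor can alter which cells sustain expression. Matching capsid and promoter controls for neither. I don't know how large either effect is in rat heart, so I must measure it. I'll give ligated rats the actual Gata4 vector on our treatment schedule and dose, alongside ligated and healthy GFP groups. Then I'll count cells positive for vector-derived Gata4 against cell markers, both early and at the endpoint.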